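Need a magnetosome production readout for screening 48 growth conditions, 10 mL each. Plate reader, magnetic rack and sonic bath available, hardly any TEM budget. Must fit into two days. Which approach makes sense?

I'd use the magnetic light-scattering response of whole cells, known as Cmag, and check the best conditions with an iron assay. Magnetic cells align with a field, which changes their optical density, so no extraction is needed. This works well for elongated cells such as Magnetospirillum, whereas a sonic bath lyses too unevenly to compare 48 extractions.

On day one, record OD565 and adjust aliquots to about 0.1 to 0.3. Read each with a magnet holding the field parallel to the beam, then perpendicular. The ratio minus one is zero for nonmagnetic cells and rises with magnetic response. This is easiest in any borrowed cuvette spectrophotometer and takes about two hours. A plate reader needs a securely fitted magnet holder, so check clearance and instrument compatibility, and validate it with mixtures of magnetic and nonmagnetic cells. Shortlist on both Cmag and growth, since Cmag saturates in cells with long chains.

On day two, pellet 5 to 8 mL from the best dozen conditions and a low-iron control. Wash twice with buffer containing 1 to 5 mM EDTA and once without. Digest in 100 µL of hot concentrated HCl in a fume hood, dilute, reduce with hydroxylamine, buffer with acetate and add ferrozine. Read at 562 nm against matched standards and report iron per litre of culture. This includes nonmagnetosome iron, so trust conditions that score well in both tests.

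If you cannot set up Cmag, run ferrozine on all 48 and use the rack as your magnetic check. Fix aliquots with formaldehyde to stop swimming, match their densities, and measure the fall in supernatant OD after about 30 minutes on the rack, relative to tubes kept off it.

Keep tube shape and headspace identical, because oxygen differences can swamp your treatments. The two days assume grown cultures. Afterwards, repeat the top three in triplicate and save any TEM for the winner.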